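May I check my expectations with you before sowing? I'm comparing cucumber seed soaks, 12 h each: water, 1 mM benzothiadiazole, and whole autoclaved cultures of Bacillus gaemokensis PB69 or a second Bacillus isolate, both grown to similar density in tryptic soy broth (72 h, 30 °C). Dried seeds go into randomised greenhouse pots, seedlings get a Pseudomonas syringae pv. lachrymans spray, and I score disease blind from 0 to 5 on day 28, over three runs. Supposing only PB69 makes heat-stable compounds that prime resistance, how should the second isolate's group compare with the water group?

A seed soak works by exposing the embryo to compounds that leave the seedling's defences quicker to respond weeks later. Autoclaving kills the bacteria, so neither isolate can colonise the plant, and any effect must come from heat-stable material in the soak.

That includes leftover broth, so could the nutrients alone protect the plants? A cucumber seed takes up roughly 10 to 20 µL, which would carry only about half a milligram of solids even from fresh broth, and yours has fed bacteria for three days. That is little beside the seed's own reserves and four weeks of feeding from the pot, so I wouldn't expect it to shift a disease score. Both cultures also share the broth, so it couldn't explain a difference between them.

On your supposition, then, the second isolate's group should be about as diseased as the water group, within normal variation across the three runs. PB69 and benzothiadiazole should both score lower, and that pattern would point to something PB69 makes. Go ahead and sow.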